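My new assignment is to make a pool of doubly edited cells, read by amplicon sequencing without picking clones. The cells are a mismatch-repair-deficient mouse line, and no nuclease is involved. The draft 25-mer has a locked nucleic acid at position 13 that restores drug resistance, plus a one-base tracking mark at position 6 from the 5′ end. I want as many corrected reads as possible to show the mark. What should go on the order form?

Deeper sequencing cannot recover a mark that never entered the genome. An endonuclease apparently clips the annealed 5′ arm, so most survivors would carry only the correction.

I will specify phosphorothioates at 6–7, 7–8 and 8–9, immediately 3′ of my mark, and leave the remaining linkages ordinary. Shielding the tip would not prevent internal cuts, and starting further inward would leave cleavable bonds beside the mark.

This protection is established only for position 5 at one locus, so I will first compare the marked fraction of corrected reads from protected and plain oligos.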